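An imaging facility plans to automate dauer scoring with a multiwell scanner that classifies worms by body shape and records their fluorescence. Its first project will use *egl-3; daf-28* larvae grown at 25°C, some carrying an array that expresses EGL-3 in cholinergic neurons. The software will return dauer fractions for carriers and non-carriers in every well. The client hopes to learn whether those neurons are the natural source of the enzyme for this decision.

**1. Would a very precise drop in dauer frequency answer the client's question?**

No. It would establish that the array is sufficient. In this genetic background, EGL-3 rescues from intestine as well as neurons, and partly from a muscle construct. Scanning more animals improves precision without revealing the natural source.

**2. What should go on the plates?**

Load two or three lines each for cholinergic, intestinal and muscle expression, confirmed by co-transcribed reporters, and compare each with its non-transgenic siblings. Outcomes are not uniform across labs, and convertases often rescue completely from one cell group alone, so the client must determine the pattern directly. Rescue confined to the neurons would make them the candidate site.

**3. If muscle rescues, what is the cause, and does it alter the next step?**

The cause remains unsettled. Cleavage by secreted enzyme, local processing of other insulins and faint promoter leak into neurons are all possible, and these scans cannot separate them. Whichever applies, the first thing to try is tissue-specific removal with single-copy rescue alongside, although this is unvalidated here and redundancy may obscure a loss. Report the sufficient transgenes and proceed to removal.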